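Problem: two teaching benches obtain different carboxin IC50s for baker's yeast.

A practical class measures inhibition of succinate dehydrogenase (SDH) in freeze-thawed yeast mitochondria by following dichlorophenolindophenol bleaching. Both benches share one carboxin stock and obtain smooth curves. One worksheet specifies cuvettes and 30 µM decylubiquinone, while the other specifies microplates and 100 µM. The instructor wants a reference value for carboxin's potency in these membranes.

Both worksheets add decylubiquinone, and in different amounts. Carboxin competes for the quinone site, so extra quinone raises its IC50. Agreeing on one amount would leave that bias in place. Its size is uncertain for SDH, but you can look for weaker percent inhibition after adding 80 µM to the assay below.

To get the reference value, rely on endogenous quinone alone and measure succinate:cytochrome c reductase. Give both benches the same uninhibited SDH activity and DMSO level. In phosphate buffer containing 0.5 mM cyanide and no antimycin, preincubate with 10 mM succinate and then carboxin. Add 40 µM oxidized cytochrome c, track 550 nm, and subtract the rate left in 10 mM malonate. Fit the concentration that halves the vehicle rate.

Next, substitute 20 mM glycerol-3-phosphate for succinate, which keeps native quinone and complex III in the path but removes SDH. A far higher IC50 points to SDH, whereas a similar one means complex III may contribute. Quote the result with its assay conditions, since it is not a Ki.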